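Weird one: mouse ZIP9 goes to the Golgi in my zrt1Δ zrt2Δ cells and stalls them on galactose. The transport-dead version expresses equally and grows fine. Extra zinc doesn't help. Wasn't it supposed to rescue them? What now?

Not necessarily. Rescue requires uptake across the plasma membrane, whereas a Golgi ZIP moves zinc from the lumen into the cytosol. Your healthy transport-dead control suggests the stall reflects activity. I'd consider these causes, in order:

1. ZIP9 is releasing too much zinc into the cytosol, which is possible even in this strain. Try the cell-permeable chelator TPEN at 20 µM, or less if the vector strain struggles.
2. It is draining zinc from the secretory pathway. Extra zinc may not help if ZIP9 removes it as fast as Msc2 and Zrg17 load it. Check for an unfolded protein response with UPRE-lacZ or HAC1 splicing, though depletion needn't be what limits growth. Then lower expression or try co-overexpressing MSC2 and ZRG17.
3. It is depleting Golgi manganese, which some ZIPs carry. Look for underglycosylated invertase and try 50 to 250 µM MnCl2.

The quickest next experiment is to spot tenfold dilutions of vector, ZIP9 and the dead mutant, in both your strain and its parent, on galactose alone and with TPEN, 3 mM ZnCl2 or manganese. Better growth of the ZIP9 strain itself on TPEN favors the first explanation, especially if zinc worsens it, since TPEN also binds other metals. Manganese rescue favors the third, while toxicity in the parent shows that the uptake defect isn't required. Pregrow in raffinose with enough zinc that the cells don't start out starved.

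If you need uptake rescue, try a weaker promoter on a CEN plasmid, with ZRT1 as the positive control, though ZIP9 may never reach the surface. Otherwise, use the stall as your activity assay, and confirm zinc movement with a ZRE-lacZ reporter, which should fall as cytosolic zinc rises.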